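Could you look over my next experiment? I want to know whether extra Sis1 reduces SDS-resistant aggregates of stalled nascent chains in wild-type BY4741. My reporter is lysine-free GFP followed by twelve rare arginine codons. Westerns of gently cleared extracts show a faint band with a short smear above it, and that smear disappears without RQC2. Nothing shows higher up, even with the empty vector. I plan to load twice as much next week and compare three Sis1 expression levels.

Replace the reporter before varying Sis1. Your short smear indicates CAT tailing, which does not guarantee aggregates. GFP accumulates poorly without lysines, so heavier loading is unlikely to help. Use a carrier that tolerates their removal: HA-tagged Protein A ZZ, with every lysine changed to arginine, followed by a hammerhead ribozyme and in-frame GFP without an intervening stop. Keep that pairing, since the elements' individual contributions are unknown. Check that stop-codon controls with and without lysines accumulate similarly, then confirm a slow aggregate smear in empty-vector cells before testing Sis1.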